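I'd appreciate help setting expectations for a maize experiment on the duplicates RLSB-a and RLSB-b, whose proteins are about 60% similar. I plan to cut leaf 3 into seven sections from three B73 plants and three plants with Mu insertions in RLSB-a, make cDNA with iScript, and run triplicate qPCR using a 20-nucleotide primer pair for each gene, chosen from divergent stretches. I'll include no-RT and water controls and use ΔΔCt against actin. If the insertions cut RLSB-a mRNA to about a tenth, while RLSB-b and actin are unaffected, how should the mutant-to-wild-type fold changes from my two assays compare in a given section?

In qPCR, a transcript is amplified efficiently only when both primers anneal to it well, particularly at their 3′ ends. With near-doubling in each cycle, a tenfold fall in template delays Ct by about 3.3 cycles. The ΔΔCt calculation corrects for cDNA input using actin and then compares mutant with wild type within the same assay, so the two genes need not be equally abundant.

With duplicates, it is natural to wonder whether each pair also amplifies the other gene, which would pull the two fold changes towards each other. That would require both primers to match the other transcript closely. Proteins that are only about 60% similar imply substantial nucleotide divergence, and you are choosing the divergent stretches, so each 20-nucleotide primer should carry several mismatches. At a normal annealing temperature, cross-amplification should be negligible.

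In a given section, expect **a fold change of about 0.1 for RLSB-a and about 1 for RLSB-b**. These correspond to ΔΔCt values of roughly +3.3 and 0, taking mutant minus wild type. The RLSB-a ratio should therefore be about tenfold lower than the RLSB-b ratio.

Expression of either gene may vary from leaf base to tip, but comparing matching sections cancels that gradient. Average the technical triplicates and treat the three plants per genotype as your replicates. Ordinary scatter of a few tenths of a cycle will be small beside the 3.3-cycle shift.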